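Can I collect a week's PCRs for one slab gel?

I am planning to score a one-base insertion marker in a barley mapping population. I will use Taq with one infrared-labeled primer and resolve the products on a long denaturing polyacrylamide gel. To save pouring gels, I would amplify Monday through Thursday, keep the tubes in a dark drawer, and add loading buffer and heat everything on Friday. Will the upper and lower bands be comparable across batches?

A band reports the length of a fragment when it was loaded, and finished Taq products can lengthen while they wait. With the Y43CS Y-STR kit, susceptible alleles gain about one base, converting completely in one to four days at room temperature and partly in the refrigerator. Whether your barley marker shares that tendency needs checking, but your gel would resolve the change. Monday's short allele could then look like a perfectly sharp insertion band, and Friday's heating would not reverse it.

Protect each batch as it leaves the cycler. You can freeze it at −20°C, add EDTA to about 3 mM final, or mix in three volumes of formamide. Don't skimp on EDTA, since 1 mM only reduces the shift.

To find out whether the drawer is usable, run a short-allele parent immediately after PCR against a size ladder. Keep one aliquot frozen and another untreated for your longest, warmest wait, then run both against the same ladder. Trust the drawer only if both match the fresh result.

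For the coming week, freeze each day's tubes and thaw them together on Friday.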